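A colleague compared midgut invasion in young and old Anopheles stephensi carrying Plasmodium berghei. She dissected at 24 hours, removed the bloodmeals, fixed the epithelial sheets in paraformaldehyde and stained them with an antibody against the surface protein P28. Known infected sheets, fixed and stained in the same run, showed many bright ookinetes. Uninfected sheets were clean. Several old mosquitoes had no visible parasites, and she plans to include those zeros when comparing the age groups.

The usual approach is to count stained parasites on fixed sheets and treat an empty sheet as zero. Its potential flaw is that fixation can stop an antibody from binding. This apparently happens with anti-Pfs25 clone 32F71 on paraformaldehyde-fixed P. falciparum ookinetes, and uninfected controls cannot reveal it because they are blank either way.

Here, however, known infected sheets went through the same fixation and staining and showed bright ookinetes. Her antibody therefore recognises its target in this preparation. She has no reason to change to unfixed guts or serial sections, and should finish the analysis as planned.

1. Code the slides so that the person counting does not know the mosquitoes' ages.

2. Apply the same inclusion rules to both groups. Each mosquito should have taken a bloodmeal, and each sheet should be complete enough to score. Decide exclusions from tissue condition before looking at parasite numbers.

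3. Set the imaging conditions using the infected and uninfected controls, then hold them constant.

4. Scan each entire sheet and focus through its thickness. Count objects with the expected outline and surface staining, taking care not to recount them in overlapping fields. If depth matters, use optical sections to separate ookinetes on the luminal face from those within or beneath the epithelium.

5. Record intact sheets without parasites as zeros. Dropping them would inflate the average and could conceal a real age effect.

6. Report both the proportion of guts with parasites and the counts per gut. These counts are usually very uneven, so use a suitable analysis, such as a negative binomial model, and account for independent feeds.

The result describes parasites detected at the gut wall at 24 hours. Later oocyst counts would be useful if she also wants to know about survival, but her present comparison rests on a working stain and can go ahead.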